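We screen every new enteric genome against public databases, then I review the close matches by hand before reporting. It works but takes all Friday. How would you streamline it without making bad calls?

I'd automate the search and review only what has changed. Have a scheduled script, or NCBI Pathogen Detection if you can submit, produce one report of nearest neighbours, distances, dates and sources.

Let genomes that pass quality checks and have no close match go out with standard wording. Review new clusters, new food or animal matches, unusual resistance and quality failures by hand. For Salmonella, ten cgMLST alleles is a reasonable starting flag, but set limits by organism and lineage. Always check matches within one run for contamination. Flag control strain matches too, but don't automatically discard or link them, since Typhimurium ATCC 14028 also circulates outside laboratories. Keep those cases provisional while you check handling history and exposures.

Before switching, replay the last three months to confirm the rules catch every call you acted on. Afterwards, spot-check about 5% of automatic reports and rescreen recent isolates weekly, since their matches may be uploaded later.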